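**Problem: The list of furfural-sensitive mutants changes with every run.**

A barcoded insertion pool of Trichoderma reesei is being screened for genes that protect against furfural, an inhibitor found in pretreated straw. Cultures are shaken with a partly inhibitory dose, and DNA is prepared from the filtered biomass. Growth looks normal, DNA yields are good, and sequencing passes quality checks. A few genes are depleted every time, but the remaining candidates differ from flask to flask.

**Likely cause:** Suspect the culture format first. Fitness scores from liquid mycelium may correlate at only around 0.1 between replicates. One unproven explanation is that germlings with a chance advantage take over a fused mass that never breaks up into cells.

**Fix:** Begin with spores, grow on agar, and end with new spores. This returns nuclei to separate, mixable particles and can bring correlations to around 0.6. More inoculum, reads or flasks might help, but those remedies are untested.

1. Raise fresh conidia on rich agar with added vitamins, nucleobases and amino acids.
2. Reserve a starting sample. Inoculate replicate furfural plates and otherwise identical plates lacking furfural. Mutants with general sporulation defects will decline on both, allowing you to discount them.
3. Incubate until the new conidia are mature. Wash them off, mix thoroughly within each replicate, and extract DNA for barcode sequencing.
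4. Discard insertions outside the central 90% of coding regions. Also discard barcodes with fewer than three reads and genes with fewer than twenty, totaled over the compared samples.
5. Calculate gene fitness as the mean of log2(final relative abundance / reference relative abundance) over its barcodes.
6. Report sensitivity only where fitness is below −1.5 and its ratio to the estimated standard error is below −3, using first the starting sample and then the untreated plates as the reference. Both comparisons must pass.

**Verification:** The benefit is not well established across species. Try a small batch, measuring replicate correlation alongside the loss of any known sensitive mutants. Give priority to genes with several concordant insertions, and retest single strains. Regard flask-only candidates as doubtful.

**Limits:** Choose a dose that allows conidiation. Plates cannot substitute if the required dose blocks it, or if the question concerns submerged growth itself. Any strain with multinucleate spores needs homokaryon purification beforehand.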